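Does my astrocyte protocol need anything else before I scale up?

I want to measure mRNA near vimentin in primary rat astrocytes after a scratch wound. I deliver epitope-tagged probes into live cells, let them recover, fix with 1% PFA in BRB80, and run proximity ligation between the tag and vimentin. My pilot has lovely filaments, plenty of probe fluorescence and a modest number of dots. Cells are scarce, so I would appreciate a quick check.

Try methanol and acetone before committing those cells. Your hybridization is over by the time you fix, which leaves you free to suit the protein. With vimentin, solvent fixation tends to yield more ligation signal than 1% PFA, even in BRB80, and the feared drop in probe fluorescence isn't apparent. The filaments can look equally lovely either way, so only the dots can settle this.

Give sister coverslips 15 minutes in growth medium after delivery. Keep your current protocol for half. Put the others in methanol for 10 minutes, then acetone for 2 minutes, both at −20 °C, and wash three times in PBS.

Collect whole-cell stacks of roughly 30 cells each, divide dots by probe volume, and repeat on another day. For both preparations, untagged probes should leave about 0.2% or less of probe volume overlapping ligation signal, and 4 hours in 6 mM acrylamide should nearly erase the dots. Adopt whichever gives the most specific signal with RNA and filaments intact. Support for this advice comes from one antibody and cell line, so your astrocytes need their own check.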